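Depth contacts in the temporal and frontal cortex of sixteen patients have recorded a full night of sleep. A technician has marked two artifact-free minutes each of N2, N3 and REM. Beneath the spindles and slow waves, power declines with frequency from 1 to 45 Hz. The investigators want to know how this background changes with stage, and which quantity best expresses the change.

Begin with the source of the signal. A contact sums many currents that arise irregularly and then decay. Random events decaying exponentially with time constant τ give power proportional to 1/(f₀² + f²), where f₀ = 1/(2πτ). This spectrum is flat at low frequencies and falls at high ones.

Letting the falloff vary gives log10 P = b − log10(k + f^χ), with knee frequency f₀ = k^(1/χ). Differentiating with respect to log10 f gives the local slope, −χ/[1 + (f₀/f)^χ].

A straight-line fit is a weighted average of these local slopes, so it mixes χ with f₀. With χ held at 2, the slope at 10 Hz is −1 for a 10 Hz knee and −1.6 for a 5 Hz knee.

Algebra cannot say which parameter sleep changes. Present evidence, which is exploratory and does not extend to scalp EEG, points to the knee, which drops markedly in N3. Meanwhile χ is nearly equal across N2, N3 and REM, matching neither the broadband ranking, led by N3, nor the 30–45 Hz ranking, often led by REM. The procedure follows from this.

1. Choose f₀ as the primary outcome and base power calculations on it.
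2. Compute Welch spectra with 15-second windows and look for the bend on log-log axes.
3. Fit with k free and with k = 0, allowing up to eight peaks 1–12 Hz wide.
4. Compare each stage's fits by BIC = N·ln(MSE) + p·ln(N), for N bins, with p equal to three per peak plus three or two respectively. Expect the knee to lower BIC by a few points.
5. Flag knees outside 1–45 Hz, compare f₀ within patients, and test χ against a prespecified equivalence margin. Report both models' exponents.
6. Fit a line from 1 Hz to f₀, because the assumed plateau may itself tilt with stage.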